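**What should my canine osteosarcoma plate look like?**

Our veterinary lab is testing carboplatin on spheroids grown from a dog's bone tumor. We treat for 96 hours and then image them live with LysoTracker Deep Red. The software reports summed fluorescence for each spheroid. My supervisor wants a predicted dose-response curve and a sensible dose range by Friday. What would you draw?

**Best answer:** Draw it going down. You might expect stressed cells to give a bump at intermediate doses, but Deep Red stains the spheroid's living rim, and the sum mostly tells you how much viable tissue there is. An arrested spheroid may be slightly brighter per pixel, yet it is smaller than the control and gives less signal overall.

Center your range on the ATP EC50 if you know it, and extend well below visibly lethal doses. Expect one sigmoid, or two downward steps if growth stops long before killing starts.

Keep the spheroids under about 450 µm, stain with 20 nM after treatment, and read at a fixed time once uptake starts flattening, at around eight hours. Normalize to vehicle and take each step's halfway point as its EC50.

The evidence comes from short treatments of human prostate lines, so measure ATP in the same wells before trusting this in dog cells. Midpoints within about twofold would be reassuring. Check again for longer exposures, lysosome-targeting drugs or another LysoTracker color.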